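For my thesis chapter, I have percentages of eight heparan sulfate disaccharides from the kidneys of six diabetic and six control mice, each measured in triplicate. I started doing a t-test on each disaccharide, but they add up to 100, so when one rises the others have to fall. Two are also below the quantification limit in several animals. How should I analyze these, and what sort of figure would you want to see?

Analyze log-ratios, which handle the sum-to-100 problem. First average the triplicates, leaving six mice per group.

For the two scarce disaccharides, impute below-limit values (zCompositions in R), then check that your conclusions survive dropping both. If either is mostly missing, just report how often it was quantifiable in each group.

Apply a centered log-ratio transform and test overall composition by PERMANOVA on Euclidean distances. Follow with Welch's tests on the transformed values, with Benjamini-Hochberg correction. These changes are relative, so also report total heparan sulfate if you have it.

I'd want a dot plot of percentages showing every mouse, with open symbols for below-limit values, beside a panel of log-ratio differences with 95% confidence intervals. Stacked bars would hide the variation between animals.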